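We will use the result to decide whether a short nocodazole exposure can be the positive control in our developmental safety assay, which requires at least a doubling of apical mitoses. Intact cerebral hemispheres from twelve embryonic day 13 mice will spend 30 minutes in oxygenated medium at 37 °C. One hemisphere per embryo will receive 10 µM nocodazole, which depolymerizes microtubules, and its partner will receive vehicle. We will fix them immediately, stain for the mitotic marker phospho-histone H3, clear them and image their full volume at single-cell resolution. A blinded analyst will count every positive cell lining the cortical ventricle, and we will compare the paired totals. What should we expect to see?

Nocodazole traps cells in mitosis by preventing spindle assembly, so your count should rise only as fast as new cells enter mitosis at the ventricle. In the vehicle hemisphere, the count is roughly the entry rate multiplied by the time a cell stays positive for phospho-histone H3, which is about half an hour or longer. An instant, perfect block adds 30 minutes of arrivals. That gives a twofold increase if cells normally stay positive for 30 minutes, and 1.5-fold if they do for an hour. Doubling is therefore near the ceiling.

Even that assumes cells keep arriving equally in both hemispheres. Radial glial nuclei travel to the ventricular surface during G2, pulled by dynein along microtubules. At 10 µM, nocodazole dismantles those tracks as well as the spindle. Vehicle tissue will keep delivering nuclei, while treated tissue can recruit mainly those already at or near the surface. The rest risk stalling and entering mitosis deeper in the wall, outside your counting zone. If arrivals fell by two thirds, for example, the ratio would be only about 1.2 to 1.3.

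Slow penetration into an intact hemisphere would not rescue this, because any delay in stopping migration also shortens the arrest and moves the ratio toward one. Differences in dissection or counting concern me much less. Pairing controls for embryonic age, and blinded counts through the full volume remove most sampling error, so neither should conceal a true doubling across twelve pairs.

You should expect apical totals close to vehicle or modestly higher, possibly with extra positive cells away from the ventricle. I am confident that the increase will fall short of a reliable doubling, though less sure of its exact size. I would not adopt this exposure as your positive control, and a flat result would not mean that the drug was inactive.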